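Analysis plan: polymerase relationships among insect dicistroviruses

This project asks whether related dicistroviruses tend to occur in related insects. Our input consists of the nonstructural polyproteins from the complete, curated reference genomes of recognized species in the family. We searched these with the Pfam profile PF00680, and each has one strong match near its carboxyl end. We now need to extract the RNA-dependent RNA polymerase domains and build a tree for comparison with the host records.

We will accept the matches as polymerase domains. PF00680 can mislead when used to establish viral origin among cellular proteins, because its source alignment has included reverse transcriptase relatives, which abound in genomes. Our inputs, however, all come from established RNA viruses that encode no reverse transcriptase, and the profile merely locates a domain. Competing profiles are therefore unnecessary. We will extract each domain at its HMMER envelope coordinates, align the sequences, inspect the catalytic motifs, infer a maximum likelihood tree with bootstrap support, and map the hosts onto it.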